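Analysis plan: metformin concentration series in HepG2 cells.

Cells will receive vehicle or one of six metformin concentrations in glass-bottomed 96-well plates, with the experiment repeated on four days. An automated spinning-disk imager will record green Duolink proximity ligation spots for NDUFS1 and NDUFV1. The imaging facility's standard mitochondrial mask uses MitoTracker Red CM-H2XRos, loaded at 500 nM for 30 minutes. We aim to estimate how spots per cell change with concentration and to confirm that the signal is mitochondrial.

Every concentration will have dye-free counting wells and separate MitoTracker wells on the same plate. Only dye-free wells will enter the concentration curve. Loading this dye before fixation can reduce spot numbers, and because uptake follows membrane potential, the loss could vary with metformin and distort the curve. Evidence for the loss is limited, and no correction factor exists.

All wells will be fixed and assayed together. Primary-omission controls will also be dye-free and will set a common threshold. The endpoint will be total spots divided by nuclei, taken from maximum projections of whole-cell stacks.

Stained wells will show localization in single optical planes. Since metformin may alter membrane potential, mitochondrial area will be measured by immunofluorescence in additional wells. If area changes, we will also report mean dye-free spots per cell divided by mean area per cell.

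Using identical imaging, we will calculate fractional loss at each concentration as 1 − (stained spots per cell ÷ unstained spots per cell). Later plates will combine the readouts only if this loss is similar across concentrations and small relative to the drug effect.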